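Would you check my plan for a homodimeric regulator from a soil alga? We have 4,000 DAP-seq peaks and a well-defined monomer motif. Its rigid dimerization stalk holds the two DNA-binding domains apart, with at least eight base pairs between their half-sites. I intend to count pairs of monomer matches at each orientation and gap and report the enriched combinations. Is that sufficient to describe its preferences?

Yes, pair counting suits this protein. It becomes unreliable when half-sites overlap or sit within about one base pair, because a closely packed subunit can prefer bases unlike the monomer motif. Those arrangements call for learning full-length motifs and testing the altered half. Your protein keeps its half-sites at least eight base pairs apart, so that crowding does not arise, and each domain should recognize the usual motif.

Scan both strands of each peak with the monomer motif at a fixed threshold. Classify each pair as direct, inverted or everted, record its gap, and count it once. Cover the range of distances the stalk could plausibly span.

Build a background that preserves monomer abundance, for instance by repeatedly randomizing the positions and strands of the matches within each peak. This matters because peaks rich in single sites contain many pairs by chance. Divide each observed count by its mean background count, and allow for the number of combinations tested when judging significance.

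Report the enriched arrangements, and confirm the leading one by gel shift against a single-site probe.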